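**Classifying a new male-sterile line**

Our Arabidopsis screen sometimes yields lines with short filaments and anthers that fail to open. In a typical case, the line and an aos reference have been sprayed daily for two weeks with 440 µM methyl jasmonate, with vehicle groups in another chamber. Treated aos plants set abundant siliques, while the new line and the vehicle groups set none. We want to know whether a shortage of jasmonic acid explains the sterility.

Failed sprays mislead when the test compound is a polar conjugate, since even active JA-Ile barely rescues flowers that way. Here the compound is methyl jasmonate, and the identical treatment rescued aos, so read the result normally.

1. Record responding plants and siliques per plant, because a stray silique is not rescue.
2. Conclude that jasmonic acid shortage alone is unlikely, because an effective supply did not help.
3. Proceed to mapping, because the defect probably lies downstream or in another pathway. No further delivery control is needed.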